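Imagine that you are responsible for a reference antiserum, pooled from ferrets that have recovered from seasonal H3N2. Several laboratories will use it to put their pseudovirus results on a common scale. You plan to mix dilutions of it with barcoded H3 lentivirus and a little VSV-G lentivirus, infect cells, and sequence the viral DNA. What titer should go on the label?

Think about where those numbers come from. A sequencer gives you proportions, so you measure H3 infection against the VSV-G particles, trusting them to infect equally well in every well. But serum from influenza-infected ferrets reportedly cuts VSV-G infection. When your yardstick shrinks, the H3 virus looks more infectious, and the titer you send to everyone is too low.

Mouse sera appear to leave VSV-G alone, so with a mouse reference you would start there. For ferrets, reach for the RdPro envelope, which is reported to be spared. Treat that as a lead to confirm.

Take your pool and one or two contributing sera, prepared just as the laboratories will prepare them. On one plate, titrate them against the control in duplicate, from the protocol's top concentration, with no-serum wells alongside. You want a horizontal line. If it bends downward, try the other envelope. If both bend, check whether the cells are alive and normalize to neither.

Then write the envelope that passed into the shared protocol, and assign your titer with it.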